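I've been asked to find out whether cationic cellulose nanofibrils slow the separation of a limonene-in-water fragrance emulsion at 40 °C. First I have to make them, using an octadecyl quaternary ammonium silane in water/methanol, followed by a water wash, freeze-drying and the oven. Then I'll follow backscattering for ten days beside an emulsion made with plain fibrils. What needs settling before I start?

The reaction pH comes first. I'd normally reach for pH 4, but with washing ahead of curing, that leaves one nanofibril type, at least, essentially bare. My two emulsions could end up containing the same stabilizer.

At pH 8, those fibrils come out positive and hold their silane through water and ethanol. I'll confirm both on a small batch of mine by zeta potential and infrared. I also need a limonene-free blank, since the product includes particles of about 10 µm. I'll premix the silane for 2 h at pH 8 and react for 24 h.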